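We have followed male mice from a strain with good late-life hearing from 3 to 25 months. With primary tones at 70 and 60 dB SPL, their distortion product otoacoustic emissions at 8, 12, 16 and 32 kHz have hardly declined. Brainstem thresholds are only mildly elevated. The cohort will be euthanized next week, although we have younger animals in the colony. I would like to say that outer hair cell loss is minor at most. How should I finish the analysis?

Save the cochleae next week, because that statement needs cell counts. Emissions can remain close to youthful values when about half to three quarters of the outer hair cells are missing at the nominally matching place. Your 8 to 16 kHz results deserve particular caution, since well-hearing mice can lose apical cells first. Mild threshold shifts do not exclude this.

1. Before euthanasia, repeat the recordings with lower stimulus levels, which may uncover a deficit.
2. Fix the recorded ears, along with cochleae from males of the same strain aged about three and ten to twelve months. Other strains start with different densities and would give the wrong reference.
3. Dissect whole mounts and label them with phalloidin and a hair cell marker such as myosin VI.
4. Choose fields along the entire spiral, including all four frequency places, and measure their distances from the apex. Above all, do not let a well-preserved base represent the other turns.
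5. Score inner and outer hair cells separately over 100 micrometers per field. Add fields where loss is irregular.
6. At each place, compute percent survival as 100 × old density / mean young density.
7. Plot survival alongside amplitude change by frequency. Check mapping and adjacent fields wherever they diverge, but do not reject low counts because the emissions were good. Scanning electron microscopy can show whether the remaining bundles are orderly.

Why emissions persist is uncertain. Surviving cells may suffice, basal cells may contribute, or the frequency map may be imperfect. The size of the mismatch rests on males of one strain, so only your counts can establish it in this cohort. Equally, a reduced response to softer tones would not prove cell death, because living cells can malfunction.

If you cannot obtain histology, write: "Emission amplitudes were maintained at the stimulus levels used. Outer hair cell survival was not measured, and substantial loss cannot be ruled out."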